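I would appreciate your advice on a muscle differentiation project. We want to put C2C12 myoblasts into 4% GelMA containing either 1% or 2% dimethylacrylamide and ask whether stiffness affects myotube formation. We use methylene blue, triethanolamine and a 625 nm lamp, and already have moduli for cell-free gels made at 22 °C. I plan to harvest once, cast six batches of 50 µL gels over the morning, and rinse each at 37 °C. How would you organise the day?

Organise it around keeping the cells cold until the dimethylacrylamide is gone. Brief illumination may leave most of it unpolymerised, and its toxicity rises steeply with temperature. Your schedule could lose around half the cells, and unequal monomer injury could pass for a stiffness effect.

Set up the lamp, moulds and medium at 4 °C. Harvest separately for each batch, and mix the cells into ink that is as cool as you can pipette. Cure in the cold, trying ten minutes at about 44 mW/cm², once you know that a blank cured this way withstands an hour at 37 °C. Soak each gel twice for ten minutes in 3 mL of medium at 4 °C. Renew the medium, then warm.

Your existing moduli may no longer apply, as some GelMA gels end up stiffer when chilled before exposure. Time that interval identically across batches and remeasure both formulations.

The benefit has little support beyond fibroblasts. First test whether your myoblasts tolerate chilling, then follow viability and spreading on days 0, 1 and 7 beside gels made at 22 °C.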